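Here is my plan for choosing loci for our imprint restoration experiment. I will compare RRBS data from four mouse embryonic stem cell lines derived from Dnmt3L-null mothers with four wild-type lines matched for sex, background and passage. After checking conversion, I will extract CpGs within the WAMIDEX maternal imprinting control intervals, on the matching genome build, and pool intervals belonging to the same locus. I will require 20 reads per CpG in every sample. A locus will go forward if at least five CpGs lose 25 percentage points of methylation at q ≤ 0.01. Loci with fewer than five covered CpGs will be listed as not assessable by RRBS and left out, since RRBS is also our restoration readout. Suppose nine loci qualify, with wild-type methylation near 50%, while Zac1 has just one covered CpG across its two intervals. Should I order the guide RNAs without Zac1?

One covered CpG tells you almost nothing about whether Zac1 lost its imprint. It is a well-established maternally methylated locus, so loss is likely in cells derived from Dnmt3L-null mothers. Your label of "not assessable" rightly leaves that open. The label also says that RRBS cannot measure the locus, though, and have you shown that? You counted only CpGs inside two catalogued intervals. Pooling them adds nothing from the DNA between or beside them, and a matching genome build does not make their boundaries exact. RRBS covers short patches, so a well-sequenced part of the imprinted region could lie just outside and have been discarded at extraction. The count cannot distinguish that from a real lack of reads, but your existing files can.

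Hold the order while you plot every covered CpG across both intervals, the gap and a kilobase or two on each side, in all eight lines. Look for an adjoining run near 50% methylation in wild type that falls sharply in the mutant-derived lines. If there is one, merge or extend the intervals only as far as that pattern continues, fix those boundaries for all samples, and apply your original thresholds. Report the scores under both sets of boundaries, since choosing them from the same data can inflate the effect.

Order Zac1 guides with the rest if it then qualifies, and call it unassessable only if the gap and flanks also lack usable coverage.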